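Hold a doubtful part of a model rigid, and the flexible parts will contort to make up for it.

You can probably see this in brain imaging. Describe a resting brain with only a small number of networks, and you obtain a thicket of connections that differs between people. The likely reason is that each network lumps several signals together, and the mixture shows up as false connections.

You can certainly see it in probe microscopy. A molecule that moves while being scanned comes out with jagged edges. Compare that picture with a library of stationary molecules, and the software explains the jaggedness with exaggerated tilts and a variety of shapes the molecule never took.

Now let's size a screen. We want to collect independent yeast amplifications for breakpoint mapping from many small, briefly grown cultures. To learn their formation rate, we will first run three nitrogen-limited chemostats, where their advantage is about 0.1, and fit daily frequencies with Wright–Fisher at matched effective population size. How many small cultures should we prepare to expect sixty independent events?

Our answer hangs on a fitted number, which inherits the faults of whatever was held rigid around it. In place of too few networks or stationary molecules, we have generations marching in step, with no nutrient dependence or start-up. In place of connections or tilts, the formation rate does the contorting. Its error here happens to be upwards, so even if the rate carries over to small cultures, a screen sized for sixty events would yield only twelve to twenty.

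Under selection this strong, Wright–Fisher fits chemostat data well while overestimating the rate three- to fivefold. Get the rate from an explicit chemostat simulation, begun at inoculation, before you order plates. Then divide sixty by the product of that rate and the divisions per culture. If you can't simulate, budget provisionally on a quarter of the Wright–Fisher rate, which means four times as many cultures.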